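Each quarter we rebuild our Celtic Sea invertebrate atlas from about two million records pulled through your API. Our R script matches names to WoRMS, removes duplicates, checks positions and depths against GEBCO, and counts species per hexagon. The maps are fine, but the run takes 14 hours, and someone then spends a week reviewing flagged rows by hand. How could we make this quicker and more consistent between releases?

I would make the build incremental and store every review decision, so that each quarter you only process and inspect what has changed. Time each stage on 50,000 records first, because one step probably accounts for most of the 14 hours.

The likeliest culprit is name matching. Match only unique names, in batches of 50 with worrms::wm_records_names, and keep the results in a lookup table. If the records already carry AphiaIDs, use those and just refresh the accepted names each release. If downloading dominates, request only the fields you need and cache each dataset as Parquet, fetching it again when it changes. A bulk export is better if most datasets change every quarter.

For the spatial work, crop GEBCO once, keep it locally and run a single terra::extract call on unique coordinates. Assign hexagons to those same coordinates and join back, then deduplicate and count in data.table or DuckDB. With cached inputs, I would expect well under an hour.

To shorten the review, group flags by dataset, flag type and station, since hundreds of rows often share one mistake. If you flag everything deeper than its GEBCO cell, that could catch half of the shelf records with depths, as bottom samples sit right at the cutoff. The share varies, so check it on a random sample. Keep those records in the species counts, and separately report and review gross conflicts, such as a depth beyond 500 m located on the shelf.

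Turn your past decisions into rules, such as accepting depths within the range of the surrounding nine GEBCO cells plus a margin. Start with 10 m or 10 percent, whichever is larger, and tune it against last quarter's verdicts. Save the remaining manual decisions with a reason, keyed on dataset and occurrenceID, plus a hash of the name, position, date and depth so that edited records come back for review. Look first at those that would add a species to a hexagon.

For consistency, fix the grid and GEBCO version, archive each download and WoRMS lookup, and use renv and targets to pin packages and skip unchanged steps. Before switching, run the new pipeline on last quarter's input and account for any differences. Repeat that comparison of species per hexagon at each release, which also catches datasets that have silently disappeared.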